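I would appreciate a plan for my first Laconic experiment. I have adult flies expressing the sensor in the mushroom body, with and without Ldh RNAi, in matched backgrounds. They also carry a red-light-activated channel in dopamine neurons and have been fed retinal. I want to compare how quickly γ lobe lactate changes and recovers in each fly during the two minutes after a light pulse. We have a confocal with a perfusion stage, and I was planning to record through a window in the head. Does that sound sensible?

Yes, record live as you planned. Live imaging becomes an unnecessary bottleneck when the question is a resting difference between genotypes, because brains fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde can still show that difference. You want the speed of a response and recovery within each fly. A fixed brain provides one endpoint, and dissection alone would take up much of your two minutes.

1. Test both genotypes in the same circadian window, alternating them and spreading the work over several days.
2. Mount each fly, open the head cuticle and perfuse with saline of constant composition and temperature. Allow the same settling time for all animals.
3. Excite the donor near 458 nm and collect donor and acceptor emission simultaneously. Use low power, because blue light can bleach the sensor and also activate red-shifted channels.
4. Record a stable baseline, deliver the pulse and continue through recovery. Start at about one frame per second and adjust after a pilot. Discard frames contaminated by the stimulus light.
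5. Correct for movement and background, outline the γ lobe and calculate R = YFP/CFP in every frame.
6. Calculate (R − R0)/R0, where R0 is the mean baseline ratio. Laconic loses FRET when it binds lactate, so a downward deflection means that lactate has risen.
7. Extract time to peak and time to half recovery, and compare genotypes with one value of each per fly.
8. Include recordings without a pulse to measure drift, and flies without the channel to reveal responses to light itself.
9. Finish by applying 40 mM lactate to confirm that R falls in that preparation.

Report baseline ratios alongside the normalized traces. The knockdown may change resting lactate, and because the sensor's response is nonlinear, equal ratio changes from different baselines need not represent equal changes in concentration.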